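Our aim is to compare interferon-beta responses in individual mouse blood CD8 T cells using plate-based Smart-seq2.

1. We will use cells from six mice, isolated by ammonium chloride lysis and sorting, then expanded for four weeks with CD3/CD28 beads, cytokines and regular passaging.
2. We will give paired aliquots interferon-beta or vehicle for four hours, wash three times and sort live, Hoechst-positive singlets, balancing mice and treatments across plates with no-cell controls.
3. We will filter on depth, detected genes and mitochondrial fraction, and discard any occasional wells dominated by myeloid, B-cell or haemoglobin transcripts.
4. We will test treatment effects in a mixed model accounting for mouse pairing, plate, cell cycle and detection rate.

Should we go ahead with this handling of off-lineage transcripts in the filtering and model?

Ammonium chloride lysis releases globin RNA from reticulocytes, and a sort from blood can carry over a few monocytes and B cells. If these T cells were being sequenced that day, I would worry about a background of foreign transcripts that discarding the worst wells would leave untouched. Here, though, four weeks of culture intervene. Free RNA degrades, each passage dilutes the debris, and the T cells multiply many times over. I expect that carryover to be negligible well before the interferon is added.

Could such a long culture instead enrich a living contaminant? That would require it to keep pace with T cells driven through CD3 and CD28. Red cells cannot divide, and B cells and monocytes receive no direct growth signal from those beads, so this seems very unlikely. A rare survivor would occupy its own well, or slip through the singlet gate attached to a T cell. The first case is what the proposed filter catches, and the second should be too rare to shift a comparison across six mice.

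RNA released during the final four hours would come almost entirely from other T cells. Three washes and the tiny sorted volume leave little of it in each well, and the no-cell controls should reveal appreciable contamination during library preparation. Because mice and treatments are balanced across plates, a bad plate is also unlikely to pass for an interferon effect.

I also wonder whether the filter could remove real responders, since interferon-beta can raise genes often associated with other lineages, such as Bst2 or Cd86. That would matter if detecting a single marker were enough to exclude a well. The outline requires off-lineage transcripts to dominate, however, and even a strongly responding CD8 cell should retain an unmistakable T-cell profile.

That leaves no plausible widespread source of off-lineage RNA for the model to account for. A contamination covariate or background subtraction would mostly fit noise and could remove some real response. I am confident that the proposed handling suits these cells, and I would go ahead as written.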